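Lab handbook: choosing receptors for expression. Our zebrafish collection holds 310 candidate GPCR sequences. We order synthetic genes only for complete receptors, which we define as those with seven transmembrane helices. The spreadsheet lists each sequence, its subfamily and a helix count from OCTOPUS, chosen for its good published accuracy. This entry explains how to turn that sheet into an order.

Every rejection rests on one predictor untested on this family. Related sequences repeat the same errors, so even a well-rated, profile-based tool could discard half of the complete receptors.

1. Check curated annotations, because some candidates may not be GPCRs.
2. Trim signal peptides and constrain the new N-termini to be non-cytosolic, because these peptides mimic helices.
3. Score several different predictors on well-characterized members of each large subfamily. This matters most, because labs report conflicting rankings and only a local test shows whether we are affected.
4. Transfer experimental topology from homologs with over 40% identity, over 80% of the query's length and all helices aligned, to anchor the predictions.
5. Weight predictors by per-protein accuracy (0 to 1) and experiments by about 20, so that measurements dominate. Use each label's share of the weight at each residue to constrain a topology hidden Markov model.
6. Inspect split votes and counts other than seven before rejecting a gene, because one missed helix makes an intact receptor look truncated.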